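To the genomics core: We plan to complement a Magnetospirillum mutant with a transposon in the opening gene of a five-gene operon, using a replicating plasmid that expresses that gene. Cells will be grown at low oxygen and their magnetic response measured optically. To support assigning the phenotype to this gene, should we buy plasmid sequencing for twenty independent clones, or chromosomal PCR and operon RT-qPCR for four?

We recommend the second. Your construct has sequence in common with the region under test, and whenever that is so, recombination may alter the host while the construct still looks correct. Inspecting the added DNA then says little about what was restored.

The transposon may have turned off the four following genes. A plasmid copy crossing in behind it could turn them on, while other copies remain free and sequence perfectly. You would have twenty reassuring reports and might still attribute the magnetic response to the wrong gene.

Downstream expression can return with a plasmid carrying only the disrupted gene, and independent clones can all behave alike. The mechanism is probably recombination, and we don't know whether your species is prone to it.

Please send pellets of the four clones, wild type, mutant and empty-vector control from the cultures used for magnetic readings. We will quantify downstream transcripts, test vector-to-chromosome junctions, and look for repair with primers outside your insert. Recovery with those transcripts still absent would support your gene. If they are back, limit the claim to the operon until the genes have been tested separately.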